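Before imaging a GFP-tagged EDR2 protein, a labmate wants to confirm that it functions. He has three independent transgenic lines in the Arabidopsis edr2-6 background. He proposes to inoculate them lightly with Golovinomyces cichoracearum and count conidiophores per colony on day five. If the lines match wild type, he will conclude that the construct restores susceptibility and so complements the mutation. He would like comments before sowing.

A completely inactive construct could pass this test. With a light inoculum, fungal growth on untransformed edr2-6 already resembles that on wild type through day five. The likely reason is that its lesions don't appear until around day seven at that dose.

He needs conditions that separate the controls, which means raising the dose and scoring later together. He should inoculate three-week-old transgenics, wild type and untransformed edr2-6 side by side at about 100 conidia/mm², with agar-coated coverslips among them to check delivery. On day seven, he should stain leaves with trypan blue and count mature conidiophores per mm², as individual colonies will no longer be distinguishable. A workable sample is five random 0.16 mm² fields per leaf on at least ten leaves per line. Necrotic and empty fields must count too, or the means will be biased.

He can expect lesions on edr2-6 and about a fifth of the wild-type count. With that gap in place, he should take forward for imaging the lines that lose the lesions and return to wild-type sporulation.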